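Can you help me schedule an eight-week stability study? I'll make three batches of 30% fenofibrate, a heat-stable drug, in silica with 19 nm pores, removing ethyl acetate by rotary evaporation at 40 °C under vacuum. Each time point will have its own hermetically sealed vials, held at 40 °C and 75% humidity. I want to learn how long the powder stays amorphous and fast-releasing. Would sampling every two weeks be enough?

Moisture entering at each sampling is the common worry, but separate sealed vials prevent that.

Your timetable assumes a starting state that has to be created by drying a solution onto a support. When that is done cool, saturation can overtake adsorption, and crystals are there from the outset. Repeating the preparation simply repeats the flaw.

With fenofibrate, your evaporation conditions leave some crystals and markedly slower release, probably by that route. You could spend eight weeks following a powder that was never fully amorphous, then wrongly decide that 30% is too much.

Fortnightly sampling is reasonable once you change the preparation. Evaporate all three batches at atmospheric pressure, vented, with the ethyl acetate boiling at 77 °C. Allow up to 30 minutes for the liquid to disappear, and only then start 30 minutes of drying below 10 mbar. Check residual solvent, and add a day-zero point with calorimetry, diffraction and non-sink dissolution, since even hot-processed powder can hold traces of crystals at this loading. Consider lowering the loading only if these hot batches fall short.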